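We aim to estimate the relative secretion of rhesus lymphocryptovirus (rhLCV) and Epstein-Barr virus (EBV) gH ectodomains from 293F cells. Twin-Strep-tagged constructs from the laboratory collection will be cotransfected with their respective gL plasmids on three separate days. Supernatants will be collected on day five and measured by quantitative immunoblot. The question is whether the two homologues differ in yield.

The rhLCV gH version will be identified before any yield is interpreted. RefSeq NC_006146.1 and the infectious clone PX501811 both represent strain LCL 8664, but RefSeq has three extra base pairs near codon 614. These accompany the replacement of four residues, including a cysteine, by five others. Its gH is reported to be severely impaired in mammalian expression, which could dominate our comparison.

1. We will translate the sequenced insert and align it with PX501811 gH, inspecting individual residues around 614. Agreement with the plasmid map, an intact frame and high overall identity will not suffice, since both versions can satisfy all three.

2. If the region matches PX501811, this discrepancy is excluded and the construct will be used unchanged.

3. If it matches RefSeq, we will convert only that segment to the PX501811 version. Parent and derivative will be run in parallel with the same vector, tag and gL supply. The segment is the likely cause of the reported defect, but other construct differences could contribute, so nothing else will be altered.

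4. Bands will be quantified within the linear range against a common tagged standard. We will calculate yield ratios within each transfection day and report each ratio and their geometric mean. Signals below the quantification limit will be given as bounds.

5. A consistent gain in the derivative will support a role for the segment under our conditions. If both rhLCV constructs remain weak, we will examine transfection, gL supply and detection.

6. Equality with EBV will not be a criterion for success, because the expected ratio is unsettled for both versions. A weaker rhLCV band alone will not be taken as proof of a species difference or a faulty segment.

The primary result will compare EBV gH with the PX501811-matching construct, with source accessions stated.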